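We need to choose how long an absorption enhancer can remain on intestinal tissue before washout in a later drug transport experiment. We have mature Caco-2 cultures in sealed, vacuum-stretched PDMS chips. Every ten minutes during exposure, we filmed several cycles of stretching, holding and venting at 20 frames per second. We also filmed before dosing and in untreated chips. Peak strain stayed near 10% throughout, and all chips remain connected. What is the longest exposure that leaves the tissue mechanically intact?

The exposure limit depends on which part of the video responds to damage. Model the device and tissue as parallel springs k and dampers η, sharing strain ε under load F:

F = (k_device + k_tissue)ε + (η_device + η_tissue)·dε/dt.

During a steady hold, the derivative vanishes, leaving ε = F/(k_device + k_tissue). Since the device is much stiffer, peak strain can remain constant while the tissue deteriorates. Using it could make every exposure look acceptable.

After venting, F becomes zero. Solving the equation and allowing a resting offset gives

ε(t) = ε_rest + A·exp(−t/τ_c),

where τ_c ≈ (η_device + η_tissue)/(k_device + k_tissue).

The tissue now appears in the numerator, where its contribution can be large. A mature layer may extend this retardation time from roughly 0.7 seconds to about one second. That leads to the following procedure.

1. Verify that steady strain is linear in pressure, as the model assumes.
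2. Convert landmark spacing to strain for each abrupt release. Fit at least five seconds of focused footage after any instantaneous jump, and check the residuals.
3. Confirm that untreated chips keep a steady τ_c.
4. Trypsinize for about an hour, verify cell removal and refilm without altering the pneumatics. This gives each chip's τ_bare, including its venting lag.
5. At each exposure time, calculate the fraction of the tissue's delay that remains: R = (τ_c − τ_bare)/(τ_before − τ_bare). It starts at one and should approach zero with damage.
6. Find the first sustained fall beyond the scatter between releases and chips. Schedule washout before the last unaffected reading to leave a margin.

R is neither a modulus nor a fraction of surviving cells. The damping explanation is inferred, and findings are inconsistent across laboratories. Check that τ_before clearly exceeds τ_bare, looking at maturity and venting speed if it does not. Then confirm your chosen exposure with junction imaging in a fresh culture.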